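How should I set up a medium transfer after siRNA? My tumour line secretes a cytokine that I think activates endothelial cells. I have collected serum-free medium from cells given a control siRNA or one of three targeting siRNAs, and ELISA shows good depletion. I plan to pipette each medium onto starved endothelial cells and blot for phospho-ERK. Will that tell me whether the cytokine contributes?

**Best answer:** It may not, unless you titrate the medium first. Tumour medium can be so potent that a good knockdown looks just like the control, probably because leftover cytokine and other secreted factors still saturate the response.

Apply control medium neat and at 1:5, 1:20, 1:50 and 1:100, going further if the signal has not dropped. Lyse at 5 minutes. Pick a dilution that gives a signal just under the plateau and well above baseline, and fix it before your independent replicates. Then dilute control and knockdown media identically in serum-free medium, warm them, and replace the starvation medium completely.

For glioblastoma IL-8 on brain endothelium, 1:20 is a reasonable first guess. That figure rests on one cell pairing, so trust your own curve. Medium that is already submaximal can be used neat.

Expect a partial decrease, since many factors activate ERK, and check that recombinant cytokine restores the signal when added back to the diluted control's level. Report the dilution and any neat result, because a contribution at one dose does not prove necessity at full strength.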